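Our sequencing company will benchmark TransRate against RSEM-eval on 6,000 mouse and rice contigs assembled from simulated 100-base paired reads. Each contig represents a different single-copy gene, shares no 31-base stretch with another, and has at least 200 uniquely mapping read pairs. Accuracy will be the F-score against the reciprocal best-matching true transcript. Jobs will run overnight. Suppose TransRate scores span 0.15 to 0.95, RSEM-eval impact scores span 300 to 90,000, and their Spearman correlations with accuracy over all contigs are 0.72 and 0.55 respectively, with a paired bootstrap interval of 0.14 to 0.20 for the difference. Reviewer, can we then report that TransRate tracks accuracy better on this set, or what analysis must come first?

Each simulated read pair begins in a known transcript, enters an assembly and is mapped back to contribute to two scores. The first place its evidence could go astray is between similar contigs, since the tools handle ambiguous reads differently. Single-copy genes with no shared 31-base stretch largely close that route. The minimum of 200 unique pairs also prevents scores from resting on a handful of reads, although it leaves sparse and redundant contigs outside the conclusion.

Each contig next receives an F-score. Reciprocal best matching could discard competing fragments or isoforms, but with one contig per gene there is little competition. The reference is the simulated truth, so neither tool defines its own target.

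The scores then become ranks, which makes their very different numerical ranges irrelevant. RSEM-eval impact accumulates likelihood over reads, so an abundant, imperfect contig can outrank a scarce, perfect one, whereas TransRate uses bounded components. That may explain some of the gap, but it is a real property of the score being tested. Adjusting for read count would answer a different question from how well the scores, as delivered, track accuracy.

Finally, the ranks are compared across both species. Differences in library depth could shift impact scores between mouse and rice, so the pooled result does not establish the same advantage within each, but the proposed claim concerns only the combined set. Pairing the bootstrap accounts for both correlations using the same contigs, and distinct genes are reasonable resampling units. The difference of 0.17 has an interval well clear of zero.

Yes, the claim can be reported with confidence and without further analysis. State that, across these 6,000 simulated, well-supported, single-copy mouse and rice contigs, TransRate scores tracked F-score better than RSEM-eval impact scores (Spearman 0.72 versus 0.55, difference 0.17, paired bootstrap interval 0.14 to 0.20).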